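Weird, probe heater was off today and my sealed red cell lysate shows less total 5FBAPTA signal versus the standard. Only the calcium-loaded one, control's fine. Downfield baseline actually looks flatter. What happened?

Most likely the cooler sample has broadened part of the calcium-bound signal until it vanished into the baseline. In red cell lysate, some of that complex appears to bind protein, probably haemoglobin. At 37 °C it gives a low hump about 7 to 7.5 ppm downfield of the free peak, which flattens out at room temperature. The control has little calcium complex to lose. That fits, but one spectrum doesn't prove it.

I'd check in this order:

1. Reprocess both days identically with automatic baseline correction off, since it can erase broad signals. Apply 50 to 100 Hz of line broadening, scale to the standard and overlay them, looking for that hump in the warm spectrum.

2. Rewarm the same tube to 37 °C for 10 to 15 minutes, retune, shim and repeat, then cool it again. Signal that comes and goes confirms a reversible temperature effect.

3. If there's no hump, run it cold with triple the recycle delay and decoupling off, since temperature also changes T1 and the NOE. Keep those settings if the area returns.

4. If warming doesn't restore it, look for sediment, remix and rerun. Aggregated material can take indicator with it, in which case make fresh lysate.

Treat today's bound fraction as a probable lower bound, because you could be missing roughly a third of the chelated calcium. Use the warm spectrum, adding the hump to the 5.8 ppm bound peak and dividing by all three areas together. To check nothing is still missing, compare that total with the same indicator concentration in calcium-saturated buffer.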